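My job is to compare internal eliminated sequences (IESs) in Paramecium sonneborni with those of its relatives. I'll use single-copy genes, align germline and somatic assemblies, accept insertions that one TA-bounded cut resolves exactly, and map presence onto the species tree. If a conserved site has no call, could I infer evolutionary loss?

"Absent" would include "present but disqualified", and an inflexible criterion disqualifies atypical cases systematically. Brain recordings scored only at a modulated tone's central frequency miss listeners who respond at a side frequency.

In Paramecium comparisons, two IESs a few retained bases apart can fuse into one alignment gap, which fails because one cut also removes their spacer. I don't know whether this species has such pairs, but I might score a gained neighbour as a loss.

Before finalizing, I'll test rejected insertions and sites found only by read ends as tandem pairs. The somatic junction's two TAs and spacer should recur inside the insertion. I'll require two TA-bounded parts, each reaching my confident set's minimum size, exact restoration on removing both, and reads across the spacer and outer junctions.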